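A hasty reader would say that an enzyme cannot be killing bacteria while its gene is switched off. Yet cells carrying a mobile DNA element and a repressed, hyperactive enzyme that moves it can die out over several passages. Trace expression probably lets the element jump early, wrecking its plasmid or essential genes.

Similarly, a mouse retina bathed in standard blockers of nerve transmission can still respond to light. It is tempting to credit a separate light sensor, but the ordinary pathway that signals darkness is probably still working through incompletely blocked receptors.

In both cases, something turned down has been counted as gone.

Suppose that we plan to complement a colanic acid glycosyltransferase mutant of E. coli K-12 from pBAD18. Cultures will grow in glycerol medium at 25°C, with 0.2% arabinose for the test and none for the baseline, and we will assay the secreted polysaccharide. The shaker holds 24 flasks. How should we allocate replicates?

This baseline also relies on a switch, so a small remainder could have a large effect.

| Case | Assumed silent | What could magnify the remainder |
|---|---|---|
| Mobile DNA | Repressed enzyme | Losses compound over generations |
| Retina | Blocked receptors | Neurons respond to small inputs |
| Colanic acid | Uninduced gene | Many plasmids supply a reusable catalyst |

The baseline may therefore read high and conceal rescue, however often it is replicated. There is also a hazard that the parallels cannot predict. For one Erwinia gene, leakage restores polysaccharide while standard induction lowers it to mutant levels, by an unknown mechanism. In E. coli, that is a possibility to check.

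Spend the flasks on three replicates of eight conditions: mutant and wild type, each with empty vector or the gene, each with zero or 0.2% arabinose. Keep arabinose out of the starters, and harvest at matching growth phases. Analyse the uninduced cultures first, accepting reproducible rescue over the empty-vector mutant as complementation. If the induced gene reduces the wild type's production or growth relative to empty vector, disregard failed rescue at that dose.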